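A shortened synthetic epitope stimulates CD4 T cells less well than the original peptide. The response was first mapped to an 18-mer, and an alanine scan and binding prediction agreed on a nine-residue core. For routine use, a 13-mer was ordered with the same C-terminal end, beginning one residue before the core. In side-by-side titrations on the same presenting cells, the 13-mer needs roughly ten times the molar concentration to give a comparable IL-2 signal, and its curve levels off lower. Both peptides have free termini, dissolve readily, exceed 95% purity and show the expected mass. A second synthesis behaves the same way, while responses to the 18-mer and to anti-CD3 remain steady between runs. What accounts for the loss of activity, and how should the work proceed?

The truncation most likely removed N-terminal flanking residues that the response depends on. Class II grooves are open-ended, and residues outside the core can stabilize binding or contact the TCR. The two just before it (P-1 and P-2) make conserved backbone hydrogen bonds, and native residues at P-3 and P-4 can add severalfold more potency for some epitopes. An alanine scan can miss this because it preserves the backbone. The 13-mer also places a charged amino terminus beside the groove, where the 18-mer has a neutral peptide bond.

The next possibility is aminopeptidase trimming, since losing just two residues now cuts into the core. A misassigned core is less likely, given that the scan and prediction agree.

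Use the 18-mer for routine work meanwhile. Order versions with two, three and four native residues ahead of the core, plus an acetylated 13-mer, all with the same C-terminal end. Titrate them against the 18-mer in threefold steps, from about 1 nM to 30 µM. Rescue by extension alone indicates a need for the flank, whereas rescue by acetylation points to terminal charge or trimming. If the gap also closes on lightly fixed presenting cells in serum-free medium, trimming is the likely cause.

The 16-mer starting at P-4 is the cautious default. Keep its flank native, since glycine spacers may only partly replace it. Epitopes differ, so adopt the shortest peptide that matches both the EC50 and the plateau in repeated runs. If none does, keep the 18-mer. Simply adding more 13-mer will not recover the lower maximum.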